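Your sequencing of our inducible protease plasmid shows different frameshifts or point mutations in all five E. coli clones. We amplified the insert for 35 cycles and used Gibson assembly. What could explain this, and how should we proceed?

My best bet is that the protease is leaking in E. coli and killing cells with an intact copy, so that only broken versions survive. Five clones with five different defects is typical of that selection. Your 35 cycles may have supplied the mutations, but a proofreading polymerase should still give mostly correct clones.

The positions of the mutations are the quickest clue. Frameshifts, stops and changes to important residues scattered through the coding sequence suggest toxicity, especially if colonies were few or small. Errors clustered within primer sequences or at the Gibson junctions point to faulty oligos or assembly, so reorder purified primers with 25 to 40 base overlaps. Scattered substitutions, including silent ones, suggest PCR errors, particularly if you used Taq. Sequence the template too if it hasn't been verified, although a faulty template would usually give a shared mutation.

I'd address toxicity and PCR together next time. Amplify 1 to 10 ng of verified plasmid with Q5 or Phusion for 20 to 25 cycles, then reassemble. Transform a cloning strain without T7 polymerase, and recover and grow at 25 to 30°C. For lac, T7lac or arabinose promoters, add 0.5 to 1% glucose to all media to reduce leak, and use a lacIq strain such as NEB Stable for lac-controlled ones. Pick eight to twelve colonies, including small, late ones, since the biggest are often mutants. Keep cultures short and sequence the whole plasmid, repeating that after any scale-up.

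Alongside it, assemble a catalytically dead version if you can. If that clones cleanly while wild type doesn't, protease activity is the cause.

If you still get only mutants, move to a low-copy backbone or a strain that reduces copy number, such as CopyCutter EPI400. Yeast and mammalian promoters can also leak in bacteria, and for those an intron that interrupts the protease prevents bacterial expression. For a yeast construct, you can instead assemble directly in yeast by gap repair.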